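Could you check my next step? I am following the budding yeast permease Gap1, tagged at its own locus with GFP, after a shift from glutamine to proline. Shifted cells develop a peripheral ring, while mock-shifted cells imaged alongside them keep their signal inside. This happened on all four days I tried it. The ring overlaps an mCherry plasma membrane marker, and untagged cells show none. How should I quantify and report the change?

Go ahead and report that the fusion accumulates at the plasma membrane after the shift. Rings call for a tag replacement when they come from mTagBFP2, which can give yeast fusions spurious surface signal that varies between experiments. Your permease carries GFP, so that concern does not apply.

Score the fraction of cells with rings in coded images, and plot the shifted and mock values as a pair for each day. Use the four days as your replicates, and show the marker overlay and untagged control beside the plot.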